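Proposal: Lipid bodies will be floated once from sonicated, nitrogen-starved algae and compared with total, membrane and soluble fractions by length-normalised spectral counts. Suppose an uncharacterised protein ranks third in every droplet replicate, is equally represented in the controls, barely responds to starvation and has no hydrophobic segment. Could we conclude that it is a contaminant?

Review: Large proteins do collect extra spectra, but your length correction covers that.

My concern is dismissal by checklist. Criteria drawn from familiar examples reject real ones that look different. A probe-count threshold from soluble proteins, for instance, misses true drug pockets in receptors, probably because other sites compete for the probes.

Enrichment is your threshold, and in crude algal preparations a genuine coat protein can show none over any control, possibly through contamination and shedding. You could be writing off a major coat component, so the conclusion doesn't follow.

Its abundance alone earns it a test, although the evidence for such ranking is modest. Weak induction and a missing anchor don't cancel that, since real coat proteins can have both traits. Compare a fluorescent fusion with a neutral lipid stain. If your known coat protein is also abundant but unenriched, and droplets are intact, keep the preparation and derive no cutoff from that ratio.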